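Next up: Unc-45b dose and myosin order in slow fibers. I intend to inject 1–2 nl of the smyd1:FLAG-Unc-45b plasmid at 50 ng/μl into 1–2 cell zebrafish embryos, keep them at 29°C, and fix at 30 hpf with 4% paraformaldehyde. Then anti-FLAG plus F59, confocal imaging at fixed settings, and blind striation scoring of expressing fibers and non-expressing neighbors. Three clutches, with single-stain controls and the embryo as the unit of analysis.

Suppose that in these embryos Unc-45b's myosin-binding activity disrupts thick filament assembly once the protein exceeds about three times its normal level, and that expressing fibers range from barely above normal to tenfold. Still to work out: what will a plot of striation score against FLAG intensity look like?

The shape of the plot depends on whether FLAG intensity tracks dose and whether anything else in the procedure disorders myosin in step with it. Injected plasmid is inherited mosaically, which supplies the range of doses. Injection injury, incubation at 29°C and paraformaldehyde fixation act on expressing fibers and their neighbors alike, so they could shift the baseline but would hardly create a threshold. Slow fibers are also superficial and normally striated by 30 hpf, which favors even staining and reliable scoring.

The plasmid itself does more than deliver Unc-45b. At 50–100 pg per embryo, the DNA and its expression impose some burden, greatest in the brightest fibers. To change the answer, that burden would have to disrupt striation at or below the threefold threshold. This is unlikely, since the DNA dose is ordinary, fibers generally tolerate strong reporter expression, and the added chaperone is modest beside their contractile protein output. A version lacking the myosin-binding UCS domain, compared at matched FLAG intensity, would confirm specificity.

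The antibodies could also couple the two axes. F59 is a mouse monoclonal, so a mouse anti-FLAG of the same subclass would let secondary antibodies confuse the signals. A rabbit anti-FLAG or directly labeled primaries avoid this, and the planned single-stain controls, run with both secondaries, would reveal cross-reaction or bleed-through.

The plot should therefore show a plateau followed by a decline. Dim fibers will score like their non-expressing neighbors, scores will fall once total Unc-45b exceeds about three times normal, and the brightest fibers will be the most disordered, possibly reaching the floor of the scale. Variation in expression timing and staining will round the bend. Because FLAG reports only added protein, the bend corresponds to about twice the endogenous amount, roughly a fifth to a quarter of the way along a linear, unsaturated, background-subtracted axis ending at the tenfold fibers.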